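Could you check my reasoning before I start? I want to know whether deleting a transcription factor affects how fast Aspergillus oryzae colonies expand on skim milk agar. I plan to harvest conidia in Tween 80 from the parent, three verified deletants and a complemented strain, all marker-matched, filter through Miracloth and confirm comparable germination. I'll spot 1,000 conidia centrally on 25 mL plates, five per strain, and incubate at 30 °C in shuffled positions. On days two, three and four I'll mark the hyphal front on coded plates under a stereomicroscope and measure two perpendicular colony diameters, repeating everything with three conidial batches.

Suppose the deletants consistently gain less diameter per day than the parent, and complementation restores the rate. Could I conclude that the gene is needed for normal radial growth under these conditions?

What we want to measure is how far the colony edge advances each day, so let's ask what else could produce a smaller number. On skim milk agar, the obvious candidate is the clearing zone. Secreted proteases digest casein, and a transcription factor could change that halo without changing growth. However, you are marking the actual hyphal front under a stereomicroscope, so neither clearing nor the boundary of sporulation should be mistaken for the edge.

Could the deletants simply start late? You are confirming comparable germination, filtering out mycelial fragments and applying equal numbers of conidia. More importantly, we are comparing diameter gained between days two and four. A modest delay or a wider initial droplet would mainly shift the starting diameter, leaving the later slope largely unchanged.

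We should also consider running out of room. At a rough expansion rate of one to one and a half centimetres in diameter per day, colonies should remain within a standard plate on day four. Any crowding would slow the faster parent first and shrink the difference. Equal agar volumes and shuffled positions deal with nutrient depth and incubator gradients.

On the genetic side, a nutritional marker could affect growth on milk, but the strains are marker-matched. Three verified deletants and restoration by complementation make an unrelated mutation very unlikely. The deletants might grow slowly because they digest casein poorly, but that would explain the defect on this medium without contradicting it. Likewise, diameter need not track biomass, but your claim concerns only radial growth.

I am confident that the risk of a misleading result is low, and we can go ahead as planned. If the deletants consistently gain less diameter per day and complementation restores the rate, you can conclude that the gene is needed for normal radial growth on skim milk agar at 30 °C. Your wording already matches what the experiment measures.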